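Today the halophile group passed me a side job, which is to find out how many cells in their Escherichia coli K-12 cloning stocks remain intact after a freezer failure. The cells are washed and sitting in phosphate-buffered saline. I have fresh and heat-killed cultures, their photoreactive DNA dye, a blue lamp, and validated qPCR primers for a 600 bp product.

The buffer is what matters here, and it holds only about 0.15 M salt. Propidium monoazide struggles with the group's Halobacterium because of molar brine and, apparently, its S-layer, which is why those cells need sucrose support and EDTA. Mine face neither obstacle, and EDTA could make their outer membranes leaky. My amplicon is already long. I'll stain, illuminate and amplify normally, check both controls, and estimate the intact fraction as 2^−(stock ΔCt − fresh ΔCt), taking ΔCt as the delay caused by dye.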